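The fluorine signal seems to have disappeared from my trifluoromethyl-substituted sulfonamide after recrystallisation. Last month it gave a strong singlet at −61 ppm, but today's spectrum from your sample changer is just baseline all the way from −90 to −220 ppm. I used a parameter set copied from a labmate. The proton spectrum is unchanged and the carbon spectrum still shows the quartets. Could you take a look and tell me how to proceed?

Your fluorine is almost certainly still there. The spectrum covers −90 to −220 ppm, so your signal at −61 ppm falls outside the window in the copied parameters, and the digital filter removes it. The carbon quartets and unchanged proton spectrum both say that the trifluoromethyl group is intact.

Rerun the same tube with the centre at −100 ppm and a width of about 240 ppm, which covers +20 to −220 ppm. On a Bruker, those are O1P and SW. If the instrument won't allow that width, centre on −60 ppm with a width of 100 ppm. Sixteen scans with a 2 second delay should be plenty, with the receiver gain set automatically. You do need a fresh acquisition, because reprocessing can't recover a signal outside the recorded window.

Check the limits when it finishes, since automation can reload the original settings. If the range is right and it's still blank, run a known sample such as trifluorotoluene, which appears near −63 ppm. If that fails too, ask the facility manager to check the fluorine tuning.

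Once the singlet is back, save the corrected parameters under your own name for next time.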